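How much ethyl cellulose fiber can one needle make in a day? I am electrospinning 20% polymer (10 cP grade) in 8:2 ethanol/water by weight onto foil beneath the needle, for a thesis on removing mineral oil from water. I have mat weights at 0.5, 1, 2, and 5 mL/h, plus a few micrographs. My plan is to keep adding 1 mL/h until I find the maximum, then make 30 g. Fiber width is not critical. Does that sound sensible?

Stability in this system falls and then rises again as the feed increases, so the first limit you meet need not be the maximum. Your plan would halt near 10 mL/h and miss the useful range at 100–150 mL/h. Up there, output can reach a couple of dozen grams per hour, against a fraction of a gram at 1 mL/h.

It sounds like a recipe for puddles, but expect porous, bead-free fibers several microns across, with better uniformity than slow spinning gives. The mechanism is unproven. High flow probably keeps the opening from drying shut, and the polymer may precipitate in midair as ethanol leaves.

Keep your solution and downward arrangement. Use a 22 G needle, 15 kV, and 20 cm, at about 25 °C and 40% humidity. You will release plenty of ethanol, so a fume hood and a grounded collector are essential. Make sure the pump copes with the pressure, as it may stall beyond 150 mL/h.

Now run 1, 10, 30, 60, 100, and 150 mL/h, and above all, do not quit halfway. Expect bad clogging at 10 and possibly fitful jetting at 30 and 60. From about 100, the cone shrinks back into the bore and a thick, steady jet emerges. Do not turn the feed down to bring the cone back.

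Collect for ten minutes at each rate, dry under vacuum, and weigh. Calculate yield = m/(Q × t × c), where m is dry mass in grams, Q is feed in mL/h, t is 1/6 h, and c is grams of polymer per mL of solution. Even at the top rate, allow for losing about a fifth to the walls.

Check diameters and beading by electron microscopy, and look for internal pores in fibers cut while frozen in liquid nitrogen. Go with the highest rate that gives steady jetting and separate, beadless fibers time after time.

Oil uptake should improve, though the mats will tear more easily. These numbers trace to one recipe on one rig, so screen again if you change grade or solvent.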